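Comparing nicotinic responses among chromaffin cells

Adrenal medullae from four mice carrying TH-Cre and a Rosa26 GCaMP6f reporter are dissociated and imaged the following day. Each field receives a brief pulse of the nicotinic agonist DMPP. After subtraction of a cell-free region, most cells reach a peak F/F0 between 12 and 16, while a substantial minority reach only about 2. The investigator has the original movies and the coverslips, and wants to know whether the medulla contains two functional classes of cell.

Suspect weak indicator expression before proposing a second class. TH-Cre can give patchy, uneven labeling even with a Rosa26 reporter, and F/F0 does not reliably cancel expression in very dim cells. Subtracting a cell-free region leaves each cell's autofluorescence, A, alongside its resting indicator fluorescence, G. For a true fold change R:

Observed F/F0 = 1 + (R − 1) × G/(G + A).

GCaMP6f is dim at rest, so A can dominate. If G is 8% of the baseline, a fourteenfold change reads as about twofold.

1. Plot each cell's peak F/F0 against its background-subtracted baseline, using only recordings made at identical settings. This is the most informative step, because normalized traces hide brightness.
2. Compare time to peak, half-width, noise and bleaching. Dim, noisy, bleaching cells with normal kinetics suggest weak expression. Bright cells with small ratios suggest elevated resting calcium. Similar baselines or altered kinetics justify testing physiological explanations.
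3. Immunostain for GFP and tyrosine hydroxylase to check expression and identity. Estimate A from reporter-negative cells. Ionomycin calibration alone does not settle the matter, since A also biases F0/Fmax.
4. If the small ratios belong to dim cells, define groups by baseline brightness and report counts, amplitudes and kinetics separately. Call them cells with high or low basal GCaMP fluorescence, consistent with differing expression. Do not pool their amplitudes or infer less calcium entry in the dim group.

Before further experiments, inspect labeling in several animals. Consider Sox10-Cre, which tends to label chromaffin cells more uniformly. It also targets glia, so cell identity must be verified in slices.

The evidence linking dimness to small ratios is limited and infers expression from brightness. The autofluorescence explanation remains untested, and the cause of uneven expression is unknown, which makes the controls in step 3 worth doing.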